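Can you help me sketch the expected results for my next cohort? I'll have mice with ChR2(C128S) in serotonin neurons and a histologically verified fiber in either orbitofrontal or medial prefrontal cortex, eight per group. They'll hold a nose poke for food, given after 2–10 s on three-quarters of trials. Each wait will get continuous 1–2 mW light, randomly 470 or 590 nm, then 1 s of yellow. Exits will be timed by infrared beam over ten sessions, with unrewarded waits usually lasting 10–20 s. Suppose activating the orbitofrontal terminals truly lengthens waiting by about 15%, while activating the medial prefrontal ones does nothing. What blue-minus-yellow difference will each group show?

I'll start with the channel's kinetics, since C128S stays open for many seconds to minutes after blue light ends. If that activation spilled into yellow trials, it would shrink the contrast. Here, though, every wait ends with yellow light, which drives the channel closed, and control waits receive yellow throughout. Released serotonin could linger briefly, but clearance over seconds and the random trial order should keep carryover modest.

Next I wonder whether blue light could change waiting by itself. Tissue absorbs the two wavelengths differently, but 1–2 mW should produce warming of roughly a few tenths of a degree at most, with a smaller difference between colours. That is unlikely to shift waiting by seconds. Mice also see blue better than 590 nm, so leakage could be noticeable, but colour predicts nothing about reward and gives them no reason to learn different waiting times. Shielding the connector is sensible, and opsin-negative mice would confirm the point. A general light effect should also appear in the medial prefrontal group.

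Finally, food delivery cuts rewarded waits short, so pooling all trials would dilute the effect. I would use the quarter of trials without food, where the mouse decides when to leave. Ten sessions of beam-timed exits should be adequate for a shift of this size.

I would sketch a blue-minus-yellow difference of roughly +1.5 to +3 s on unrewarded trials in the orbitofrontal group, or about +2.3 s for a 15 s baseline. The medial prefrontal group should scatter around zero. Plot each mouse's difference and compare those differences directly between groups, expecting a gap of about 2 s.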